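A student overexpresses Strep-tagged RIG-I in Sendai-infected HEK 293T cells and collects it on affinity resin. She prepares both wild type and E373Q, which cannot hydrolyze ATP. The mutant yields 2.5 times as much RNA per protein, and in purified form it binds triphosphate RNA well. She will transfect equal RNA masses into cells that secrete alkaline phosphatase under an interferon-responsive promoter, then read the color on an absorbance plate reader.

**Should she expect 40 percent of wild-type activity?**

No, she should expect color close to background, with a clear response only from wild-type RNA. The figure of 1/2.5 supposes that the mutant still collects its full share of viral ligand. Lacking hydrolysis, it probably remains lodged on abundant host duplexes, which take the place of viral RNA. Changing the tag or readout does not alter that.

**Why is good binding to triphosphate RNA no reassurance?**

A pure ligand has no competitors. In cytoplasm, ribosomes can tie up the protein before it meets viral RNA. This explanation is inferred, so she should measure viral RNA in lysates and eluates and look for 28S enrichment.

**How can she tell dilution from loss?**

She subtracts the control-pulldown signal, reads relative activity per mass from a wild-type dilution curve, and multiplies by 2.5. Dilution predicts roughly one. A far smaller product indicates loss, provided a mixture of both RNAs shows no inhibition. An undetectable response supports only an upper limit.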